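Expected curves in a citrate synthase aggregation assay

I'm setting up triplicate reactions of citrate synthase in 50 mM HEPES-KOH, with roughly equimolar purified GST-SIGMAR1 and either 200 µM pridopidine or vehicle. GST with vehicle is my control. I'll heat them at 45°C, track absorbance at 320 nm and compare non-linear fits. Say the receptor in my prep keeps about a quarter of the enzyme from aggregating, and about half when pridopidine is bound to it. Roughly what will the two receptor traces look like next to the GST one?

The signal at 320 nm comes from light scattered by aggregates, so it should roughly follow the amount of aggregated citrate synthase if particle sizes remain similar. Reading the traces as protection also requires that other differences between the mixtures contribute little.

Pridopidine is present in only one arm, so any direct effect would not cancel against GST with vehicle. To mimic the proposed benefit, however, it would have to remove a quarter of the control signal. Its sulfonyl-substituted benzene ring absorbs well below 320 nm, and any small constant absorbance would disappear on subtracting the starting reading. At 200 µM it can barely shift the pH of 50 mM HEPES, and it is far below the concentrations at which osmolytes stabilise proteins. Specific binding to citrate synthase is possible, but nothing here suggests it. GST with pridopidine would document this and should overlap the vehicle control.

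The receptor portion of the fusion is also unmatched, and could add scattering if it aggregated at 45°C. Hiding the basal protection would take an extra signal equal to a quarter of the control's. Nothing given points to that much precipitation in a preparation that is holding the enzyme in solution at this temperature, and heating the fusion alone would reveal it. The tag, vehicle and temperature-driven fall in buffer pH are shared, so they should largely cancel with GST matched by molarity.

The GST trace should therefore show a short lag, rise most steeply and approach the highest plateau. After baseline subtraction, receptor with vehicle should rise more gently to roughly 75% of that level, and receptor with pridopidine to roughly 50%, since 200 µM should essentially saturate the functional receptor. If GST rises by 0.20, for example, the others should rise by about 0.15 and 0.10. Their lags may lengthen, but the fits should differ mainly in amplitude.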